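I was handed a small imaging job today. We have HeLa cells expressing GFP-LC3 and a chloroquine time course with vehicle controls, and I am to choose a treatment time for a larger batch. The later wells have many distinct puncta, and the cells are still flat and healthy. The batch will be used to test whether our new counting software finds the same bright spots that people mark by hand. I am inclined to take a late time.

Do I need an autophagy-null line in this pilot? I would if the rise in puncta were going to stand for autophagic flux. Chloroquine can put LC3 on membranes other than autophagosomes, and those spots would inflate the estimate. In that case I would run a null with the same reporter and end the exposure before it began to respond.

But these images only test whether software and people agree about where the bright spots are. A spot on an endosome is as good a test object as a spot on an autophagosome. The hand marks are the reference, and nobody will infer anything about degradation, so there is no flux estimate to inflate.

I will therefore choose from the time course I already have, taking a late point where puncta are plentiful but still separable by eye. I will keep the vehicle wells to supply sparse images, hold the microscope settings constant and avoid saturated pixels. Then I will have the images marked by people who have not seen the software's output.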